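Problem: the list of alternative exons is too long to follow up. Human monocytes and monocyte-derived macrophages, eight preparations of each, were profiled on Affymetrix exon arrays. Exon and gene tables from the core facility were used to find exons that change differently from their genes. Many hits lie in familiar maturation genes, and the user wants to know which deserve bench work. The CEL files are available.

The usual response is to tighten the p-value or filter out weak signals, but neither removes a bias built into the tables. Check whether exons came from PLIER and genes from IterPLIER. IterPLIER's fold changes tend to be larger, so subtracting them overcorrects for expression.

To diagnose this, calculate the splicing index as exon log2 change minus gene log2 change, and plot it against the latter. Suspect the summarization if the correlation is clearly negative, around −0.5, or if roughly nine in ten hits look skipped in up-regulated genes and included in down-regulated genes.

To fix it, rebuild both tables with `apt-probeset-summarize -a rma`, using `-s` for core probesets and then `-m` for core meta-probesets. Add no offset or further logarithm. Restrict the analysis to detected, uniquely hybridizing exons in genes expressed in both cell types, and retest per-sample exon minus gene values.

The correlation should now sit near zero, with splits typically between 30:70 and 70:30. Verify the survivors by RT-PCR. Whether plain PLIER at both levels also works is unsettled, so apply the same diagnostic if you try it.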